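The voltage protocol I've been reading about is meant to measure a brief rebound of sodium current through Nav1.9 channels. A slower current follows, probably as inactivated channels recover and reopen. Taking the maximum over the whole recording can therefore find a rebound that isn't there.

Another method estimates hydrogen bonding from the loss of an infrared band. In light-oxidised amides, radicals also diminish that band, probably by gathering neutral molecules around them, so bonding comes out too high. The mechanisms differ, but each readout answers to more than its label admits.

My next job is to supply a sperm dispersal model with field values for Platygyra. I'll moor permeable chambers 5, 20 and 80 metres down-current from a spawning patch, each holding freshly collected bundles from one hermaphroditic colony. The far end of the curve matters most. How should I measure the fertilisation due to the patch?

I want one source's contribution to an outcome with two possible sources. As the wanted contribution fades, the other can become the whole signal. Patch sperm give my true rebound, or true bonding, while sperm from the bundles give the extra. Raw cleavage could flatten my curve and exaggerate how far sperm travel.

Sealed chambers won't settle it, since they can show nothing while a few percent in open ones is all selfing. On sparse evidence, selfing can also lag by hours, probably through gamete ageing. An early window helps with the channel, but only genotypes can identify a father.

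I'll pair every chamber with a same-colony sealed control and score both at three and six hours. Embryos isolated by four cells will grow for 36 hours, then be typed at several hundred SNPs against all plausible fathers, mother included. At each distance, the model gets total fertilisation times the fraction sired by the patch.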